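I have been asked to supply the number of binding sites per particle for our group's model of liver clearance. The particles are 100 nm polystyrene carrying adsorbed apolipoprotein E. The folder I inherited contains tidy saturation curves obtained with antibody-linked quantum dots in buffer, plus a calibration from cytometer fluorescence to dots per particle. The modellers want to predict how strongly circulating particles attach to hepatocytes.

My first impulse is to send the buffer plateau, but their particles are surrounded by plasma. Even after free target is removed, 50% plasma may leave only 5–20% of the fluorescence, and my site count could be ten to twenty times too high. Those figures come from few systems, so I need my own measurement.

Diluting to single particles would bury them in noise. I will start around 10¹²/mL, putting many in each event, and check that a twentieth of the buffer signal would clear the probe-only background. Holding concentration and settings steady, I will titrate dots in buffer and depleted 50% plasma, shake for an hour at 37 °C and read without washing. Hill fits to the background-subtracted means will give the plateaus.

Could a drop mean lost coating? I will wash plasma-exposed particles and label them in buffer. Could it be optical? I will put prelabelled, washed particles into plasma. Two full signals would indicate hindered binding, though I must also exclude leftover free apolipoprotein E.

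The modellers will get the calibrated plasma count, marked as approximate antibody access that does not establish receptor engagement.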